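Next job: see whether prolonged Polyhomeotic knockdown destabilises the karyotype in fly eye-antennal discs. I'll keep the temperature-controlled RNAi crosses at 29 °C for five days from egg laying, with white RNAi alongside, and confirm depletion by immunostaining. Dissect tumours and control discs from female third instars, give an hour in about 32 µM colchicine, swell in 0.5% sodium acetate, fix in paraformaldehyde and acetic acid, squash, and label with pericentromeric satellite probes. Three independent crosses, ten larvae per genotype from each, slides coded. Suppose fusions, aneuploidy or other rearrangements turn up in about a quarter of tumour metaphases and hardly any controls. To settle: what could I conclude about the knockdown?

Consider what a disc cell goes through. It spends days dividing at 29 °C with little Polyhomeotic, then is dissected, arrested in colchicine for an hour, briefly swollen and fixed. Once it cools, RNAi may begin to ease, but restoring the protein takes hours, and doing so would not undo a fused or missing chromosome. The record you want is still there at fixation.

Could that last hour create the abnormalities? A cell entering mitosis in colchicine stalls with the chromosomes it already had. To show up with a new chromosome number, it would have to divide or slip out of arrest, replicate and reach another metaphase, which takes many hours. Swelling and squashing can scatter or overlap chromosomes, and tumour tissue may spread differently, but that would have to affect a quarter of tumour spreads while sparing controls. This is unlikely in intact, probe-identified metaphases, especially for gains and clear rearrangements.

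The control larvae experience the same heat and RNAi activity, so neither explains the difference. They may start pupariating before day five, while tumour-bearing larvae linger, so collect them in time. That modest age gap would not produce such damage.

With depletion confirmed, you could conclude that prolonged Polyhomeotic knockdown leads to karyotype instability in these tumours, particularly if the abnormalities vary within and between larvae. The quarter describes cells reaching metaphase, not all tumour cells or a rate per division. Whether Polyhomeotic protects chromosomes directly, or the damage follows from tumour growth, remains open.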